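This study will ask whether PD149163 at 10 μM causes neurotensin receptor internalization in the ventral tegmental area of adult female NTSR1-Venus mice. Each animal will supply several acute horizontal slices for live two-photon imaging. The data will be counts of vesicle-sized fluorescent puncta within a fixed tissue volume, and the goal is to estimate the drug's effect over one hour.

The primary outcome will be each slice's count at 30 minutes minus its count before agonist. Raw endpoint counts will not serve as evidence of internalization, because unstimulated midbrain slices already contain receptor puncta.

Slices will provisionally be held in the antagonist SR48692 (1 μM) until imaging, a treatment that leaves baseline puncta present and permits a clear response at this agonist dose. Baselines will be acquired in drug-free solution, with further stacks every 15 minutes after dosing. A masked observer will do the counting. Changes will be averaged per animal and condition, then compared with those in untreated and antagonist-only slices.

As the superiority of antagonist recovery remains undemonstrated, a pilot will compare agonist responses after both recovery conditions within animals. Pretreatment will be retained if it consistently yields a larger response, or a lower baseline with response speed and magnitude preserved. Failing that, standard recovery will be used throughout.

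Internalization will be concluded if the within-slice increase under agonist exceeds that in identically recovered controls, with a 95% confidence interval excluding zero.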